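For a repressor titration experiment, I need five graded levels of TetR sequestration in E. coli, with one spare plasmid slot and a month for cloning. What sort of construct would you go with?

I'd use five versions of one plasmid, carrying 0, 3, 8, 20 and 50 tetO sites, with one version per strain. Choose a compatible medium-copy backbone, such as p15A or pBR322, so that only site number varies. Use bare operators throughout, without the -35 and -10 elements. Whole Tet promoters tend to sequester less TetR per site, so mixing the two could scramble your series.

Separate the operators with different 20 to 30 bp spacers to limit recombination, and flank the array with terminators. Order short blocks now and join them by Golden Gate, since vendors often reject long repeats. Subcloning pieces of an existing tetO array is a good fallback.

Clone in a recA-deficient strain at 30 °C, and verify by digest and whole-plasmid sequencing. Save the last week for aTc response curves, because the useful range depends on TetR abundance. If the larger arrays all saturate, move the series to a lower-copy backbone.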